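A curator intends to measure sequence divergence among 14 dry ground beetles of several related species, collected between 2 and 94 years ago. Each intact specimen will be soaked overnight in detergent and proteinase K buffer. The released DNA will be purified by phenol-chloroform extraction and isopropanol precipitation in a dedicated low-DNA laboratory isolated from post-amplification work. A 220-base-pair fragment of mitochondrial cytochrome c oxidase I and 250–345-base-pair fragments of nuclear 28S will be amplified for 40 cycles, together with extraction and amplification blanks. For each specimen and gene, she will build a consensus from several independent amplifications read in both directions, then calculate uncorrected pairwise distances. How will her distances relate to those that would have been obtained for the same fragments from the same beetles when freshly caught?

The obvious expectation is that the distances will match those from fresh beetles, because storage mainly reduces the amount and length of amplifiable DNA.

Chemical damage could undo this. Cytosine deamination produces apparent C-to-T and G-to-A changes, and a reaction starting from very few molecules can carry one into the final read. A single error in 220 bases would add about 0.45 percentage points to a distance, which matters between close relatives. However, lesions fall at scattered positions in different molecules. To enter her consensus, the same error would have to dominate several independent amplifications, which is unlikely. Reading both strands resolves sequencing ambiguities, while the isolated laboratory and blanks guard against contamination.

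Older specimens may fail to amplify, particularly for the longer nuclear fragments, but that produces missing comparisons rather than inflated distances. The straightforward expectation therefore holds. Wherever she obtains a replicated consensus, her distances should be identical or very nearly identical to those from the freshly caught beetles, with no appreciable increase with specimen age.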